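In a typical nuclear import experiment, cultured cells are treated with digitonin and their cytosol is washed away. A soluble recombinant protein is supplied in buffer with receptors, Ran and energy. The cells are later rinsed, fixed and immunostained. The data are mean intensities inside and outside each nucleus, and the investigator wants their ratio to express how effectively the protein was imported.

A ratio taken at face value can understate import. Let N be nuclear intensity and C the cytoplasmic intensity without sticking. Cargo that adheres to cytoplasmic remnants and resists rinsing adds S, giving

R(observed) = N/(C + S) = R(true)/(1 + S/C).

Thus, when S equals C, the ratio halves. An image supplies only the sum C + S, so S should be reduced at the bench, by something that leaves N intact.

Detergent weakens sticking at a lower dose than it needs to open nuclei. It follows that the transport mix should contain a trace: 0.01% Triton X-100, about 0.16 mM. This can lower S slightly more than 1% BSA does. Substituting 0.1% BSA may leave S large.

The argument assumes sealed nuclei, and its experimental support is slim. Compare Triton with 1% BSA and no additive, requiring that nuclei exclude both a cargo-sized dextran and a PARP antibody applied without extra detergent. Nuclei given 0.25% Triton must stain. If S is already negligible, or you study membrane proteins or passive permeability, omit detergent.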